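When does "nothing happened" mean that we left too early? After a coronary artery is tied off in adult mice, a label for DNA synthesis given in the first week marks many supporting cells but almost no heart muscle cells. Their small response can peak late in the second week, and the reason is unknown.

Biochemists face the problem over minutes. A chaperone, which assists protein folding, can keep binding an enzyme's subunits and hold up their assembly, so that early readings suggest refolding has failed. The mechanisms need not be related: in each case, the observation ends before the slow participant has acted.

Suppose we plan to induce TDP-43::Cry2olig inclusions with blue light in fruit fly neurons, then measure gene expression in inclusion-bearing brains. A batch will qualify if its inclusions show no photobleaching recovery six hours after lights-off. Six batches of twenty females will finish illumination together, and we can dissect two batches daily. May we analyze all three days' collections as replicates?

An early test is being used to certify samples indefinitely, although it would pass anything that changes slowly enough. It matches the first-week label and the initial enzyme rate, with dissolution as the event still to come. Pooling could mix inclusion-bearing brains with recovering ones, weakening real effects and attributing recovery responses to inclusions.

In worm neurons, the same fusion can be immobile at six hours yet dissolve at about twelve, its signal eventually becoming mainly nuclear again. Laboratories have had mixed results, and flies may differ, so this is a suspicion to test before committing samples.

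Count inclusions at lights-off and after 1, 6, 12, 16 and 24 hours, extending to the latest planned dissection. Include age-matched unilluminated flies, and use new animals each time, since blue imaging light can restart clustering. Then stagger induction so that every batch is collected at the same interval after lights-off, while background-corrected counts are still close to their initial level.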